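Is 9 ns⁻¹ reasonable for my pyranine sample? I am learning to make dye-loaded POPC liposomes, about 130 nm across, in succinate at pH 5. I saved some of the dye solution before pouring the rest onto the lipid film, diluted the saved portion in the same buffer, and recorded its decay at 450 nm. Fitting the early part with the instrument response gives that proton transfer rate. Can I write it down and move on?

Yes, that is the normal rate in bulk water. You would question it for pyranine trapped in POPC vesicles and freshly separated from outside dye, where apparent membrane interaction can cut the rate roughly in half. Your portion was saved before it touched lipid, so there is no membrane for the dye to interact with. Fitting the initial decay with the instrument response is the right procedure, with the slow recombination tail kept separate. Record 9 ns⁻¹ as your free-dye value, along with the buffer, pH and temperature.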